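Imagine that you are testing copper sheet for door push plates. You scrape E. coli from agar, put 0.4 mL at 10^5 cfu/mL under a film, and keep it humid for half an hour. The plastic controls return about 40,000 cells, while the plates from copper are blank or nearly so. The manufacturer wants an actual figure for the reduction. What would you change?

I would add more cells. Some of you will object that they will mop up the copper, and a binding calculation would agree. Yet on the metal, the fraction killed changes little from 10^5 to 10^9 cfu/mL. Perhaps the surface keeps supplying ions, although that is untested.

Write R = log10(control count / copper count). Expected survivors are then density × volume × 10^(−R). If R is 3, your original film leaves 40 cells, easily missed when you plate part of the rinse. At 10^8 cfu/mL, it leaves 40,000.

Now, what really moves R? Contact time does, and so does the way you grew the cells. Grow your extra cells in broth and they will be harder to kill. So stay with agar, suspend in 1/500 nutrient broth, and keep your half hour.

The evidence is slim, and laboratories do not all agree. Check by running three densities together from at least three independent cultures and regressing R on log density. Then tell the manufacturer that you modified the standard inoculum.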